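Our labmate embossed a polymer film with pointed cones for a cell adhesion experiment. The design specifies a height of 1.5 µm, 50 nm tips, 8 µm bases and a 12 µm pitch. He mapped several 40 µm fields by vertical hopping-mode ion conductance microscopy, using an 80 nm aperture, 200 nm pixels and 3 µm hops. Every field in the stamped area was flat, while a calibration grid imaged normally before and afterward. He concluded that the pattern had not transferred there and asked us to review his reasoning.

First establish whether a correctly formed cone would have stopped the pipette. Hopping mode registers a surface only when the current drops to the setpoint. A feature can go unrecorded when its walls lie within a few degrees of vertical and its apex is no wider than the aperture and much smaller than a pixel. The pipette then slips alongside it to the substrate, and a tilted approach may be needed to see it.

1. Calculate the wall angle from vertical as arctan[(base width − tip width)/(2H)], with H the height. Here that is arctan[(8 − 0.05)/3], or about 69°. The 8 µm bases make these cones shallow mounds whose flanks rise only about 21° from the film. Such slopes face the descending opening and readily reduce its current.

2. Check the sampling. A 50 nm apex can fall between pixels, but on this slope that costs only tens of nanometres of height. Each base would span forty pixels, and every field should hold several cones.

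3. Check the clearance. The 3 µm hops are twice the design height, so the pipette would pass safely over the cones.

4. Confirm that the instrument was responding. The normal grid images on either side of the measurement show this, and their flat regions provide a noise estimate.

5. Level each map with an ordinary plane fit and look for relief repeating every 12 µm. Properly formed cones would stand out at nearly their full height, and his maps contain nothing of the kind.

His reading is sound, and the cones are absent from the fields he scanned. There is no reason to tilt the pipette or repeat the measurement with finer pixels. He should record the failed transfer, check the stamp and embossing conditions, and scan the next film vertically with the same settings.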